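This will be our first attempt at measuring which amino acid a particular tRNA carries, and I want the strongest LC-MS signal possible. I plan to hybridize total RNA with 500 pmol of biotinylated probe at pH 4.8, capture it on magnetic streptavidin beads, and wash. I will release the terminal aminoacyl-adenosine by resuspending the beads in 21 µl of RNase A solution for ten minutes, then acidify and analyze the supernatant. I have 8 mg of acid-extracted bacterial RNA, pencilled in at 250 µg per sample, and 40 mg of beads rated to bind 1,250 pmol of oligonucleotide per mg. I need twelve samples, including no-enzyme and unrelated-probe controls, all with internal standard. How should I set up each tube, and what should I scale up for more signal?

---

Each captured, charged tRNA gives you at most one aminoacyl-adenosine, so the place to begin is counting molecules. Bacterial RNA is typically 10 to 15% tRNA, making 250 µg about 1,000 to 1,500 pmol of tRNA. If yours is a typical 1 to 5% of that, you have roughly 10 to 75 pmol of target. Your 500 pmol of probe is already in large excess, so more should add little.

The beads must bind all the probe, since free probe competes with hybrids. That takes 0.4 mg at the rated capacity, or about 0.6 mg with a margin. Dividing your whole stock would give 3.3 mg per tube, but there would be no more target to catch. That larger pellet would then meet only 21 µl of enzyme, diluting it with retained wash, resuspending poorly and trapping some of your product. More beads would probably lower the signal.

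RNA behaves differently, because the unwanted portion washes away before that small volume matters. Raising it to 625 µg per tube uses 7.5 mg across twelve tubes and supplies about 25 to 190 pmol of target, still comfortably below the probe. Nonspecific carryover may rise too, but your unrelated-probe control measures that.

The remaining place to lose product is the aminoacyl ester, which hydrolyses readily at neutral or alkaline pH. RNase A cuts after the last C of the CCA end and retains useful activity in mild acid, so make both the final wash and the enzyme solution in ammonium acetate near pH 5, which also suits LC-MS.

For each tube, then, hybridize 625 µg of RNA with 500 pmol of probe at pH 4.8 and capture on 0.6 mg of beads. Wash under acidic conditions, drain the pellet, and digest for ten minutes in 21 µl containing internal standard before acidifying. Make the controls identical apart from enzyme or probe. Scale up only the RNA, which I am fairly confident will give you up to two and a half times the signal.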